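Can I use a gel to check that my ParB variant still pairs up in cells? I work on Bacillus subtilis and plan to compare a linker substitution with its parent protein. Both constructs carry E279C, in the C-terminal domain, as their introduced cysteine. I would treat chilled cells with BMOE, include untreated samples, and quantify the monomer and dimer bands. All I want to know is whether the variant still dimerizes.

Yes, you can read that band at face value. The trouble with ParB cross-linking in chilled cells comes when people use a cysteine in the N-terminal gate to infer chromosome loading, since well-localized normal ParB hardly gives a gate dimer. Your cysteine is at the C-terminal interface, which forms without CTP, parS or gate closure, and your question is simply about dimerization. Divide dimer by total ParB for the variant and its parent, using the untreated samples as background. If the variant gives a comparable BMOE-dependent band, conclude that it still dimerizes.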